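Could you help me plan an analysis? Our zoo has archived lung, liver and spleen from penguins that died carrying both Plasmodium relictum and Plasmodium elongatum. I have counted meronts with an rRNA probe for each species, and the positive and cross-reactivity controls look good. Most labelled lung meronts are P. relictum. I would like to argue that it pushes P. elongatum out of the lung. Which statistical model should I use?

Before fitting a model, find out whether your two probes account for the meronts present. A probe can pass both controls and still miss parasites in co-infected tissue. Dividing by the summed counts would conceal that loss, and poor detection of P. elongatum would look like exclusion.

1. Recut every block into four consecutive thin sections, for the relictum probe, a Plasmodium genus probe, the elongatum probe, and haematoxylin and eosin. This matters most. A subset will not do, since one bird may show a shortfall that another lacks.

2. Treat several single infections of each species likewise. Species density divided by genus density estimates each probe's relative sensitivity.

3. Count meronts per unit area in matching regions, excluding blood stages, which sit inside vessels and are no larger than blood cells. Call the densities A for relictum, B for elongatum and G for the genus.

4. For each organ, report A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Count repeated genus sections to gauge sampling variation.

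5. Where A + B agrees with G within that variation, use A/(A + B). Where it is clearly higher, investigate cross-hybridization or weak genus staining.

6. Where it is lower, the relictum share lies between A/G and 1 − B/G, before sampling error. Claim predominance only if A/G clearly exceeds half.

7. Never allocate the remainder proportionally. Divide densities by control sensitivities only if these are stable across specimens and the corrected sum matches G. Otherwise keep the ranges and consider probes against another rRNA region.

These bounds are reasoned rather than validated, and they fail if a third species is present or the genus probe favours one species. Finally, even accurate shares cannot show competition without the timing and order of infection. Your archive may support predominance in the lung, but it cannot establish displacement.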